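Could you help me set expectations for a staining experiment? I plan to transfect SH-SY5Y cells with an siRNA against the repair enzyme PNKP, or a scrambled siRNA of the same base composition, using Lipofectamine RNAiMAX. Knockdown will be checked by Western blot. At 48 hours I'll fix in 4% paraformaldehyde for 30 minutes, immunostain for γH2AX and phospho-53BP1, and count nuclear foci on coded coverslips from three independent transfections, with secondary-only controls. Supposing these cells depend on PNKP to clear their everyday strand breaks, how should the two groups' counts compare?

Let's start with what PNKP does. Everyday oxidation and topoisomerase I activity leave strand breaks with 3′-phosphate or 5′-hydroxyl ends, and PNKP converts these into ends that can be filled in and ligated. If we deplete it in cells that depend on it, those breaks linger. Most are single-stranded, but SH-SY5Y cells divide, so replication forks turn some into double-strand breaks, which both our markers report. Forty-eight hours should allow the protein to fall and a good share of cells to pass through S phase, and the blot will tell us how deep the knockdown is.

We should ask whether the siRNA could cause damage independently of PNKP. The scrambled control matches the lipid exposure and RNA load, though not sequence-specific off-target effects. To mislead us, the siRNA would have to silence another genome-maintenance gene substantially or trigger appreciable cell death. That is possible for any one sequence, but unlikely to dominate at ordinary low-nanomolar doses, and it would add foci, so it would not reverse our prediction. Dying cells also tend to show pan-nuclear or ring-like γH2AX, which we can distinguish from discrete foci shared with 53BP1.

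So we should expect more γH2AX and phospho-53BP1 foci per nucleus after PNKP knockdown, with considerable overlap between the markers and a larger fraction of foci-rich cells. The scrambled group should have a low but nonzero baseline, roughly zero to a few foci in most nuclei. The size of the increase will depend on how much PNKP remains, but the plan should reveal it as written.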